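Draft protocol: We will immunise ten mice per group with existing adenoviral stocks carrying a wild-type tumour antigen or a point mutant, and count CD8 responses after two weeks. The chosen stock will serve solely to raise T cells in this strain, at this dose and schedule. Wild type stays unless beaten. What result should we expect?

Comments: Abundant expression can misrepresent how a protein behaves when scarcer. Overexpressed TRPM6/TRPM7 ion channels, for instance, reportedly resist an inhibitor that suppresses native ones, for unresolved reasons. Adenovirus can similarly mask an antigen's advantage even after dilution, possibly because each transduced cell still makes plenty, so a tie is quite plausible.

That misleads only when the ranking is carried to another platform or species. Your test reproduces the sole intended use, so an advantage visible only with weaker delivery cannot change your choice.

1. Run the comparison as drafted, without a second platform.
2. Estimate the mutant-to-wild-type ratio with its confidence interval.
3. Keep wild type unless the mutant wins.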